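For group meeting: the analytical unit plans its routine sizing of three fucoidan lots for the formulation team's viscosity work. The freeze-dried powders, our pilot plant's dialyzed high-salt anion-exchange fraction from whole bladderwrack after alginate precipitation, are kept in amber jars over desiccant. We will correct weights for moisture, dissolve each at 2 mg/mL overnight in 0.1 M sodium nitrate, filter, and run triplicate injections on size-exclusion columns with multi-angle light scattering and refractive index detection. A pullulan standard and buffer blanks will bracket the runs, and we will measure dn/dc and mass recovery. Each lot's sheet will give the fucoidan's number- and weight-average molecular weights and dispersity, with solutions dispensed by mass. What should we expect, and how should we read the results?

We should expect broad distributions, probably with weight averages in the tens to hundreds of kilodaltons, and real differences between lots would be unsurprising. Pullulan is neutral and linear while our material is charged and branched, so would that comparison distort the sizes? It would if we calibrated by elution time, but light scattering measures mass directly, and pullulan only has to show that the instrument is behaving.

Charge could still exclude chains from the pores or distort their scattering. In 0.1 M nitrate those effects should be adequately screened, particularly after dilution on the column. Sulfation and counterions also change the refractive increment, but we are measuring it on moisture-corrected material instead of borrowing a value. Some systematic uncertainty remains, probably small beside the differences that matter for formulation.

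Then we have to ask whether the peak is really fucoidan, since the detectors respond to any polymer. Alginate precipitation removes the main competing polyanion, neutral laminarin should pass through the exchanger, and dialysis removes the elution salt. Bound phenolics may persist, but they are unlikely to dominate a high-salt fraction or interfere much with a red laser. Aggregates could inflate the weight average, while filtration or adsorption could remove large chains. We would expect to see the former as an early scattering peak with little refractive index signal, and substantial losses as poor recovery, so the planned run already covers both.

We will go ahead as planned. With clean blanks, pullulan on value and recovery around 90% or better, we can treat the results as representative of each lot. The weight average will be our firmest number and the most useful for viscosity, while the number average and dispersity are softer because small chains scatter weakly. Triplicate injections describe instrument repeatability, so lot differences close to that scatter deserve little weight. The heavier lot will probably be more viscous at equal concentration, although branching and sulfation could reorder close ones.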